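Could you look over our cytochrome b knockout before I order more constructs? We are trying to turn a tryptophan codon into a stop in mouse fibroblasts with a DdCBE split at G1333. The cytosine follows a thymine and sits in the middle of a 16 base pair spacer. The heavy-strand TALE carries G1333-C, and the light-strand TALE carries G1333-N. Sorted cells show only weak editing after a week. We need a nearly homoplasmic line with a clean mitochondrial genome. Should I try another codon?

Swap the deaminase halves before you give up on this codon. Your tryptophan edit changes a cytosine on the noncoding strand, which for cytochrome b is the heavy strand. G1333-C belongs on the TALE recognizing the opposite strand, so move it to the light-strand TALE and put G1333-N on the heavy-strand TALE. Orientation influences which strand is edited, and your arrangement can make a good site look poor.

The rule rests on limited work in one mouse cell line, so run both arrangements together and sequence sorted cells after a week. In the better orientation, compare all four pairings of two TALEs per side by whole mitochondrial sequencing, penalizing off-target sites above 5% heteroplasmy.

Next, divide the mean non-target cytosine-to-thymine frequency by that in untreated cells. If the ratio is high, lower expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, a T2A link between the monomers, or both. This can bring off-target editing to about background, but recheck your target. With a good pair, allow about four rounds to approach homoplasmy.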